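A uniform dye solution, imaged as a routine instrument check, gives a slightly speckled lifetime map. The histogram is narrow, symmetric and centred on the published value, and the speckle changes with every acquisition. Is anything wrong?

No, that's what a healthy instrument gives. Each pixel's lifetime is estimated from a limited number of photons, so the values scatter randomly and the pattern changes with every acquisition. A narrow, symmetric histogram centred on the published value means the check has passed.

If you'd like a smoother map, acquire for longer or bin the pixels, as four times the photons should roughly halve the spread. Log the histogram's centre and width, the photon count and the temperature for comparison next time, and carry on with your samples.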